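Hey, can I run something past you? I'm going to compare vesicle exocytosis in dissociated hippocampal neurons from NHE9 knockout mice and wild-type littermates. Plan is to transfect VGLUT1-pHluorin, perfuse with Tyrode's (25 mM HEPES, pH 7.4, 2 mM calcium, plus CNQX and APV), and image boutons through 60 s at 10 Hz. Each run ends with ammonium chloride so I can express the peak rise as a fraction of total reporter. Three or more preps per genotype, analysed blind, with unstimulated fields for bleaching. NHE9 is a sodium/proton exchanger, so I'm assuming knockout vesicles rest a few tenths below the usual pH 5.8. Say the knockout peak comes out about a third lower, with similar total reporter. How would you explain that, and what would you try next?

Picture one reporter molecule through your run. It waits in a vesicle, almost dark. With a pKa near 7.1, it gives roughly 5% of maximal fluorescence at pH 5.8 and 2.5% at 5.5. On fusion it meets well-buffered pH 7.4 and jumps to about 67% in either genotype. The extra acidity therefore enlarges the step by only a few percent, and ammonium normalisation largely cancels that. Incomplete neutralisation of knockout vesicles would inflate their normalised peak, so it wouldn't explain your drop either.

The reporter then sits on the surface, gets retrieved and goes dark as its vesicle reacidifies, all while stimulation continues. Your peak is thus release minus requenching, and losing a proton leak could speed the latter. Is that enough? Taking rough values of 15 seconds on the surface and 4 seconds to reacidify, doubling the reacidification rate would lower the peak by about a tenth, and even instant quenching by only about a fifth. Losing a third would need unusually slow wild-type reacidification or substantially faster retrieval too.

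I'd read your result as most likely reduced exocytosis, with a smaller fraction of vesicles fusing during the train. Check that the initial slope is also lower, compare post-stimulus decay, and repeat with acutely applied bafilomycin, where I'd expect the slower rise to persist. Stimulate to a plateau: a slower approach to the same level suggests lower release probability or slower replenishment, while a lower plateau suggests a smaller recycling pool. Then measure presynaptic calcium entry with a relatively pH-insensitive indicator, see whether 4 mM calcium restores release, and rescue with NHE9.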